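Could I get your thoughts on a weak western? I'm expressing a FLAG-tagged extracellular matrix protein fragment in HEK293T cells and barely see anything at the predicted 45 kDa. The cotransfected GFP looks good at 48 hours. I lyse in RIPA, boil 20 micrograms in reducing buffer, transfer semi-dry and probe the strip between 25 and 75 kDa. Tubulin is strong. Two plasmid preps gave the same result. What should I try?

My best bet is that the protein is being made but is somewhere you aren't looking: in the medium, in the RIPA pellet or above your strip. GFP and tubulin show that transfection and loading are fine, and a third plasmid prep is unlikely to help.

- If the fragment has a signal peptide, it may be mostly secreted. Switch to serum-free medium at 24 hours, collect 24 to 48 hours later, and concentrate 1 mL by TCA precipitation or a 10 kDa spin filter.
- It may run above 75 kDa, since matrix proteins are often heavily glycosylated or crosslinked. Probe the whole membrane, including the well region. Fresh 100 mM DTT at 70°C for ten minutes helps with disulfide-linked multimers, and PNGase F will reveal N-glycosylation.
- It may be insoluble or deposited on the dish. Sonicate the RIPA pellet in 2% SDS, 8 M urea and 50 mM DTT without boiling, and scrape the emptied well with hot sample buffer.
- The tag may be lost. FLAG placed ahead of a signal peptide is removed with it, so check the map, along with the reading frame and any stop codon before a C-terminal tag.

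For the next run, load medium, soluble lysate, pellet and dish extract beside matching empty-vector fractions and a known FLAG-tagged protein. Note what proportion of each fraction you load so you can compare them. Use a gradient gel and wet transfer, which recovers large species better, and leave the membrane uncut. If you kept the upper pieces of your old blots, probe those first.

A weak FLAG control points to the antibody or detection reagents. If the control is strong but every fraction is faint, try 10 µM MG132 for the last four to six hours. A band appearing then suggests misfolding and degradation, and I'd redesign the fragment around complete domains, with a good signal peptide and FLAG just after the cleavage site.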